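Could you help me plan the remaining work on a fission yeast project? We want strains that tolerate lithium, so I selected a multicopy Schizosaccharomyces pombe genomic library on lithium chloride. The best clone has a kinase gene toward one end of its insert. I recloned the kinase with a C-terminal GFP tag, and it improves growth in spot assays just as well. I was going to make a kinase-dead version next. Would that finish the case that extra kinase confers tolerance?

You first need to show that the normal kinase works. A genomic fragment that ends inside a gene can produce a protein with a vector-derived extension. GFP modifies the same end, so your two constructs might share an activity that the native protein lacks entirely. A kinase-dead control would not reveal this, nor would a blot or an early stop.

1. Sequence across both ends of the library insert and look for the kinase's own start and stop codons. If the frame continues into the backbone, translate to the first stop and list what was removed and added. Regard any such product as a mutant.

2. Amplify the entire gene from wild-type genomic DNA, including its promoter and 3′ UTR, and clone it untagged into the library vector. This is the decisive construct.

3. Spot it with the original clone, the GFP fusion and empty vector on the same lithium plates, because the effect may depend on the medium. Comparable growth supports your dosage explanation.

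4. If it fails, hold on to the hit. Recreate the precise library allele in a fresh plasmid, and also give the complete kinase an unrelated tail. Use the same promoter and 3′ UTR throughout.

5. If both variants confer tolerance, changing the terminus matters, but the particular tail does not. If only the library allele works, test its deletion and extension individually. If the recreated allele fails, examine the rest of the original insert and any regulatory sequences it lacked.

6. Now introduce a known inactivating substitution into a working construct and the original clone. Loss of tolerance at unchanged protein levels shows that catalysis is required too.

The evidence for such terminal effects is limited and qualitative, so I cannot give you odds or a mechanism. Step 3 will tell you whether to pursue them. Until then, limit your claim to the constructs tested, and name the exact allele when you publish.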